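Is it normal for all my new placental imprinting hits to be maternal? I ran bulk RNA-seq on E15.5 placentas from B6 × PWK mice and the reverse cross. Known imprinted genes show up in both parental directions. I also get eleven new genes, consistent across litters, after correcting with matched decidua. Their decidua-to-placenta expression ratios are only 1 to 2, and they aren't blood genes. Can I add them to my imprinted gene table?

Not yet. A one-sided list is what leftover maternal RNA produces, since it can never create paternal bias.

The usual correction subtracts c × r, where c is contamination and r is your expression ratio. With c = 0.05 and r = 2, that removes 0.1 from the bias score. But the cells you actually carried over sit right against the invading trophoblast and are scarce in bulk decidua. If they express the gene at twelve times the whole-sample level, you needed to remove 0.6. The leftover 0.5 clears a 0.4 cutoff in every litter and both crosses, while typical genes correct properly. Your low ratios therefore offer no assurance.

Retest with your highest c and a 0.7 cutoff, treating that only as a screen. Check spatial single-cell data or in situ staining for expression in maternal border cells, remembering that both sides often express the same gene. Add a gene to the table only after showing bias in fetal cells, such as cultured hybrid trophoblast. List the others separately as unresolved.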